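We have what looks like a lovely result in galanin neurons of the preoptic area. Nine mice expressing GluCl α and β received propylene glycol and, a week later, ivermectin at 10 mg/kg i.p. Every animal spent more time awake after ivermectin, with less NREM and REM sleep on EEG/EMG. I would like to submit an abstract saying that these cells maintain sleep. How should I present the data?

The 10 mg/kg dose is what catches my eye. That much ivermectin can keep mice awake and cut NREM and REM sleep without any functional GluCl, and it can do so in every animal. Your abstract can say that the pattern matches the drug's own effect, but should draw no conclusion about the neurons, even tentatively.

Here is how to get an answer:

1. Prepare β-only mice with identical surgery. Record a 24-hour baseline and at least 48 hours after 5 mg/kg. Require no shift in any state, with confidence intervals excluding an effect of the size you seek.
2. Verify day-two silencing in two-subunit mice using c-Fos and a galanin marker. Going lower is risky, since 2.5 mg/kg may do nothing. Evidence for this narrow window is limited, so both checks matter.
3. Give both groups vehicle, then ivermectin, at matching circadian times. Record for four days, separating days and light and dark phases.
4. Subtract the controls' ivermectin-minus-vehicle change from that of the two-subunit mice, and test the group × treatment interaction.

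Controls dosed at 10 mg/kg can also reveal whether your original effect exceeds the drug's.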